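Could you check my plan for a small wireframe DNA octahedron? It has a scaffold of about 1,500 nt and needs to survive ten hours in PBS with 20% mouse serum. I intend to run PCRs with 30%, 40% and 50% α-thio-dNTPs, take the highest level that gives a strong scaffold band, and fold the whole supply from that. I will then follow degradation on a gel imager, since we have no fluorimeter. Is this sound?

The gel readout is fine, but change how you choose the scaffold. A strong PCR band cannot show that it will fold or last. In small wireframe origami, 35% or more substitution can impair folding and give poorer serum survival than 20%, and your series omits both 20% and an unmodified control.

Make scaffolds with 0%, 20% and 35% of each dNTP replaced, holding total dNTPs at 200 µM. Gel-purify them, anneal overnight with a tenfold staple excess in TAE with 12 mM MgCl₂, and compare the folded bands. Then incubate replicates for ten hours in your serum and in matched nuclease-free buffer. Divide each remaining intact band by its own starting intensity.

For a pentagonal bipyramid judged by FRET, 20% can roughly double the intact fraction over an unmodified scaffold. A similar benefit is plausible for your octahedron, but its best level could differ, which this comparison will check.

If 20% misfolds or falls apart in buffer, try about 15% or adjust the magnesium and annealing. Otherwise, if the control needs protection, make your supply at 20% unless a higher level both folds well and lasts longer.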